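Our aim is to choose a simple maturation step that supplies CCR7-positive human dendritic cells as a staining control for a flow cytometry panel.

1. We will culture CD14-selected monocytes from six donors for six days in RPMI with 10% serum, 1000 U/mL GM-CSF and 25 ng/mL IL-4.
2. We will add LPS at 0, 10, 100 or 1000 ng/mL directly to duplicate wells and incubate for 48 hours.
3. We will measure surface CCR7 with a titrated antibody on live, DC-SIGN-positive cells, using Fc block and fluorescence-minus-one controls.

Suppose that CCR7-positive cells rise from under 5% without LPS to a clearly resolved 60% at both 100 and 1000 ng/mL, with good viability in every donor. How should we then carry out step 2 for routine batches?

These cells only need to provide a dependable, clearly stained CCR7 population, and 60% with good viability in all six donors would do that. The negative remainder is no drawback, since it shows the separation within the same tube. Equal results at 100 and 1000 ng/mL suggest a plateau, so I see nothing to gain from the higher dose.

I do wonder about adding LPS straight to six-day cultures, because monocytes lose much of their surface CD14 in IL-4, and CD14 helps deliver LPS to its receptor. However, serum supplies soluble CD14 and LPS-binding protein, and the supposed response shows that delivery is adequate in this very medium. The same result answers the worry that spent medium or remaining IL-4 might prevent maturation. Washing or replating would add handling and probably lose loosely attached cells.

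Could the signal be misleading? Maturation can change autofluorescence and nonspecific binding, but the fluorescence-minus-one controls address the former, while Fc block, titration and the live gate limit the latter. With untreated cells below 5% and a distinct positive population after LPS, an artefact seems unlikely. DC-SIGN often falls somewhat on maturation, yet the 60% was measured inside that gate, so it evidently retains the cells we need.

After 48 hours in LPS, dendritic cells may have little capacity left to secrete IL-12, and they may migrate less well than cells matured with prostaglandin E2. Those would be concerns for a functional assay or a vaccine, but neither stops an antibody from binding surface CCR7. A cytokine cocktail might raise the positive fraction, at extra cost, without making an already resolved control more useful.

I would go ahead with 100 ng/mL LPS, added directly to the existing wells on day six and left for 48 hours. Given those results across six donors, I am confident it will serve for routine batches.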